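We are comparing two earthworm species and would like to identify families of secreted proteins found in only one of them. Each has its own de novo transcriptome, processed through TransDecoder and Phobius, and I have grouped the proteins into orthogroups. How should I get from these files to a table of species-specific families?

Correct the protein starts in both species before scoring presence or absence. A TransDecoder ORF that begins too far upstream can turn a signal peptide into an apparent transmembrane helix, making a shared family look secreted in just one worm. For proteins with a helix near the front and no signal peptide, remove everything preceding the nearest methionine upstream of the helix, then run Phobius again. Count new signal peptides as flagged positives, provided ortholog alignments support the shorter start, because trimmed anchors can mimic them. Afterward, discard proteins retaining helices and build your table.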